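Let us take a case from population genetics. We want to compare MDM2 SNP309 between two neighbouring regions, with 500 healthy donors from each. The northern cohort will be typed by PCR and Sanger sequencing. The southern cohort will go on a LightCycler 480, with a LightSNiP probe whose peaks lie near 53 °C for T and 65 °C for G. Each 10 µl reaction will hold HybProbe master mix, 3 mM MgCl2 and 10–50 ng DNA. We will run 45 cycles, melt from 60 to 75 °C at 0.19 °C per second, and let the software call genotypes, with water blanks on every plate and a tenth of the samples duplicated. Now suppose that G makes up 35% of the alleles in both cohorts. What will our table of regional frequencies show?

I'll follow a southern sample through the run. The master mix and 3 mM magnesium support amplification, but they also affect duplex stability, as can salts carried in with the DNA. I'd expect peak shifts of a degree or two at most. The 10–50 ng input is ample, and 45 cycles mainly increase sensitivity to contamination, which the blanks address. The probe reports by changing fluorescence as it leaves its target, and 0.19 °C per second is a reasonable ramp for seeing that.

The melt window is different, because starting at 60 °C also strips the probe from the T allele before recording begins. Its peak is at 53 °C, so it would need to shift upwards by more than seven degrees to appear, far beyond any likely buffer effect. I would see only the G peak at 65 °C. Heterozygotes would therefore look like GG, perhaps with smaller peaks, while TT samples would look like failed reactions. The blanks would stay clean and the duplicates would agree.

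With G at 35% and Hardy-Weinberg proportions, I expect about 211 TT, 228 TG and 61 GG donors per region. Sanger sequencing should recover those numbers in the north. In the south, about 289 would show a lone G peak and about 211 would go uncalled.

So I expect the table to show 35% G in the north and 100% G among called southern samples, with about 42% missing. If the peakless samples were scored as TT, the south would instead show about 58% G and no heterozygotes. Either difference would be an artefact. I would anneal and begin acquisition at about 40 °C, melt through to 75 °C, and include sequenced TT, TG and GG controls. Both regions should then come out near 35%.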